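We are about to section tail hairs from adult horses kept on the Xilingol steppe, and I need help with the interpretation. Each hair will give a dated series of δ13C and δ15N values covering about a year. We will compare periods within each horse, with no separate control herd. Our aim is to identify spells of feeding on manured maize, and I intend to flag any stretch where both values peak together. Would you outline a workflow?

Flagging every double peak could turn ordinary summer grazing into a record of maize feeding. In semi-arid northern China, summer leaves of wild annual C4 herbs average about 2‰ higher in δ15N than those of biennial and perennial C3 herbs. Using each horse as its own control does not remove this effect, because its diet changes along the hair.

1. Establish the local offset first, since the correction depends on it. Results differ between labs, and C3 plants sometimes come out higher. At several unmanured sites on the horses' range, collect the main C3 and C4 forage growing together. Measure both isotopes and nitrogen concentration.

2. Calculate D as the within-site C4 minus C3 δ15N difference. Weight species by their likely nitrogen contribution, because a diet rich in amaranth will give a larger value than one rich in foxtail grass.

3. For each horse, define the peak stretch and a reference stretch grown on the same range. Estimate their C4 fractions as f = (diet δ13C − C3 δ13C) / (C4 δ13C − C3 δ13C), obtaining diet δ13C by removing the diet-to-hair enrichment.

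4. If the C4 and C3 nitrogen concentrations, N4 and N3, differ, replace each f with f × N4 / (f × N4 + (1 − f) × N3).

5. Predict the wild-forage change as D × (f_peak − f_reference), keeping the sign of D. Skip this if D is tightly around zero. If D is poorly determined, see whether your conclusion holds with positive, zero and negative values.

6. Subtract the prediction from the observed δ15N change. Carry through uncertainty in D, diet and stretch means, treating horses as the replicates.

Where the residual is indistinguishable from zero, record the peak as explainable by wild forage, without ruling out maize. Where it is clearly positive, flag possible manured feed, and use the herders' records to weigh it against a pasture move, dung-rich grazing or physiological stress.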